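A quick look would write off a perfectly useful morpholino. These molecules make cells skip a piece of RNA, and act within days in flat cultures. In lab-grown retina their effect can build for weeks, possibly through slow entry, and raising the dose soon becomes toxic.

My other reading concerned mutant mice whose uteri prepare slowly for pregnancy. The signal for implantation fails on the standard day, even with extra estrogen, but succeeds one day later. In both cases, what looks like too little treatment is too little time.

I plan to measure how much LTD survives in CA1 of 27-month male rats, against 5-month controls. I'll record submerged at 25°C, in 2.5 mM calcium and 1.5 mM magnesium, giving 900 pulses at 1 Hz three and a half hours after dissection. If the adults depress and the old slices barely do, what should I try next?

I would be letting the robust group decide when the frail one is examined, and anything merely slower then appears defective. My old slices could be the unready uterus, with the train as the mistimed signal. I would underestimate their capacity, and adding pulses would be like reaching for more morpholino. The mouse case is the closer guide, because the wait must precede the stimulus.

This LTD needs hours after slicing to become fully available, and old tissue needs longer, so a deficit at matched times can later disappear. I'll keep the same train, hold fresh slices at 28–30°C, and stimulate both ages 5–7 hours after dissection. Before calling any remaining gap a loss, I'll plot LTD against time and confirm two plateaus.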